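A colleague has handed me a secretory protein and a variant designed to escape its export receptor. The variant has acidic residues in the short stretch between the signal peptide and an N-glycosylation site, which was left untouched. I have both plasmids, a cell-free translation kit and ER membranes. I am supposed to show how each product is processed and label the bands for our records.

Can I label the variant glycosylated just because its sequon survives? I cannot, because acidic residues there sometimes stop glycan addition while cleavage proceeds normally. It would then run about 2–3 kDa below the parent, whose working export motif need not hinder glycosylation. Other acidic mutants are modified normally, and reports conflict, so I need to test ours.

The most useful addition is an acceptor asparagine-to-glutamine version of each plasmid. I will also make a glutamine version that cannot be cleaved. All five go on one long gel, with and without proteinase K. Only protected bands count, since precursor stuck outside the membranes can pass for glycoprotein.

A variant aligned with both cleavable standards, beneath the parent, gets labeled cleaved and unglycosylated. One running above its own glutamine version carries a glycan. If the standards separate, the uncleavable construct helps distinguish charge from retained signal peptide. Endo H should then move only the glycosylated products.

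If the sugar is absent, I will recommend comparing motifs in the glutamine background, once we know that background supports binding and secretion.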